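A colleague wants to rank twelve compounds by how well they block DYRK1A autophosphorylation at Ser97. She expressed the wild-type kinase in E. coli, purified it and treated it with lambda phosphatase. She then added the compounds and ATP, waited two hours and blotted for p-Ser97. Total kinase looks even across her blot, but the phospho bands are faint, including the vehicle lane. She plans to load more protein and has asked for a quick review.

Ser97 is phosphorylated once, while DYRK1A folds, and the mature enzyme essentially cannot repeat the reaction. Loading more stripped protein will therefore not create an ATP response.

She should make Y319E or Y319D and express it at 6 °C, using a cold-shock vector and 1 mM IPTG for 24 hours. Cold keeps p-Ser97 low, while the mutation mimics the activation-loop phosphorylation that appears to come first. She needs both, because cold-expressed wild type gains no signal. Tyr321 must stay intact, since acidic replacements there cause aggregation.

After purifying the protein cold, on beads and without phosphatase, she should check that ATP raises p-Ser97 only in the mutant. She can then incubate at 37 °C with compound for 30 minutes, 0.1 mg/ml BSA for another 30, and 100 µM ATP for two hours. Relative activity is (compound − no ATP)/(vehicle − no ATP), and a four-parameter logistic fit gives each IC50.

The mutant probably imitates the folding intermediate only partly, so she should confirm hits on wild type, adding compound before cell-free translation.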